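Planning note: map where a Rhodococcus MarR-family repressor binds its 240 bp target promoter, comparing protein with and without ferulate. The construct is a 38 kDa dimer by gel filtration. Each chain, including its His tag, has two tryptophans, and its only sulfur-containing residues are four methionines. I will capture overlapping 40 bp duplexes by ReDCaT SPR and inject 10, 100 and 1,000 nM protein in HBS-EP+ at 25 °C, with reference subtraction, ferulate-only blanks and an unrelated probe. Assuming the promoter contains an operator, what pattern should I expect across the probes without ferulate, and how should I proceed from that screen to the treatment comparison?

Let's start with the geometry. A MarR dimer typically recognizes an inverted repeat within roughly 20 bp. If we step our 40-mers by 15 bp, every site that size lies intact on at least one probe. One operator should therefore light up one or two neighbors, with weaker binding where a probe clips the site and little elsewhere. A second operator would give another cluster or broaden the first.

We expect responses to rise with concentration, although a tight site may approach saturation at 10 nM. At 1,000 nM we may see binding everywhere, but the unrelated probe and lower concentrations let us recognize that. Normalizing to captured DNA makes probes comparable, and one 38 kDa dimer on roughly 30 kDa of duplex plus tail should give a response of similar size to the capture.

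Could the conditions alter the protein? Some MarR proteins switch off through cysteine oxidation, but ours has no cysteines, so we need no reductant. EDTA could strip a required metal, but nothing here suggests metal dependence, and it usefully removes residual nickel from the tag. The harsh regeneration only precedes fresh DNA and fresh protein. Ferulate absorbs at 280 nm, but we can quantify the protein stock from its tryptophans before adding ligand. Its bulk refractive signal is covered by the reference and ferulate-only blanks.

For the comparison, we take the best probe from each cluster and titrate protein around its apparent affinity, with and without ferulate at matched pH and solvent. Staying below saturation matters because excess protein can hide weakened binding. If ferulate is an inducer, we expect the curve to shift toward higher protein concentrations. From memory, some related regulators sense the CoA thioester instead, so an unchanged curve would speak only to free ferulate.

Nothing here poses enough risk to alter the screen. We run it as planned, then compare treatments on the positive probes.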